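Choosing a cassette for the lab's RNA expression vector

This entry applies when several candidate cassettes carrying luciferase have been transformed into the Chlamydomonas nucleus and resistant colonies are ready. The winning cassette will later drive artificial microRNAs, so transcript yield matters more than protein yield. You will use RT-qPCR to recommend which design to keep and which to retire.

1. Test about 160 clones per cassette for luminescence, because expressers range from under 5% to about 80% and are often outnumbered.
2. Where few express, extract RNA from each cassette's five best retested clones. Bulk pools can conceal mRNA differences despite differing in luminescence, so you could retire the best design.
3. Judge cassettes on both top-clone mRNA and the separately reported fraction expressing, since selected clones are not a population average.
4. Confirm that amplification clears parental and no-reverse-transcriptase controls and tracks activity, because evidence for this precaution is sparse and inconsistent across labs.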